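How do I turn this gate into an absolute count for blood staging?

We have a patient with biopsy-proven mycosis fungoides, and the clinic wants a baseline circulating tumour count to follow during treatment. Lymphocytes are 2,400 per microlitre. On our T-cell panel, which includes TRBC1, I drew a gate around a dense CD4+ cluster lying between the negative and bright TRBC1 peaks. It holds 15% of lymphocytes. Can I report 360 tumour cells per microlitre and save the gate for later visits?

Multiplying the gated fraction by the lymphocyte count is the standard calculation, but it assumes the gate contains tumour, and yours has not been shown to. TRBC1 on its own commonly produces a false dim population among benign T cells. A positive skin biopsy does not protect against that, so you could overstage the patient and then spend months monitoring an artefact.

Establish what the cells are before counting them.

1. Set the saved gate aside. Exclude γδ cells, then search for an abnormal phenotype with CD2, CD3, CD4, CD5, CD7, CD8 and CD26. Loss of CD7 or CD26 on CD4+ cells is a useful starting point. A gate drawn on TRBC1 cannot test TRBC1 uniformity.
2. Put TRBC2 in the same tube as TRBC1, acquire a minimum of 200 events from that population, and plot the two against each other.
3. Make sure the residual T cells split clearly. Expect TRBC2:TRBC1 ratios around 1.3 in CD4+ and 1.8 in CD8+ cells.
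4. Calculate that ratio for the suspect cells. They are restricted if it is below 0.18 or above 5.7. These limits have a narrow evidence base, so confirm them with your own controls.
5. Where surface CD3 or TRBC is weak or absent, follow with a cytoplasmic stain. If both isoforms are missing, describe this as aberrant loss.
6. If the population is restricted or shows aberrant loss, and its phenotype fits the lymphoma, multiply its fraction of lymphocytes by that draw's lymphocyte count. An incidental CD8+ clone should not be counted as CD4+ tumour.

For follow-up, save the phenotype and the measured isoform. Do not assume it will be TRBC1, because real neoplasms with dim TRBC1 often turn out to express TRBC2.

Until then, tell the clinic that 15% of lymphocytes are TRBC1-dim, that this may be artefact, and that blood involvement is neither established nor excluded. Vβ analysis or TCR gene rearrangement testing can help if dual staining is unavailable.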